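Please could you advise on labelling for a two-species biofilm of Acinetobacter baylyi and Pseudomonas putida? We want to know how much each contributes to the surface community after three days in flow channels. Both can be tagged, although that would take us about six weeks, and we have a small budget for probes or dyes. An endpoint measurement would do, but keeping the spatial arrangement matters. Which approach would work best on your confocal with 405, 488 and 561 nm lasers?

I'd use FISH in the channels, since it preserves the arrangement and needs only two labelled probes.

1. Choose published rRNA probes for Acinetobacter and Pseudomonas with compatible formamide requirements, labelled with Alexa Fluor 488 and Cy3.
2. Flush all channels identically with warm medium, fast enough to clear loose cells without tearing the biofilm (check on a spare channel). Settled cells could otherwise inflate a species' share.
3. Fix with 4% paraformaldehyde for one to two hours at 4°C, exchanging liquids gently.
4. Hybridise at 46°C for two to three hours, then wash at 48°C, after checking that your channels tolerate the reagents.
5. Counterstain with DAPI, scan sequentially at 405, 488 and 561 nm, and calculate each species' share of biovolume.

Test single-species biofilms first for cross-hybridisation and autofluorescence, particularly from P. putida's pyoverdine at 405 nm. If the biofilm washes off, embed it in polyacrylamide. Chromosomal GFP and mCherry tags are worth the six weeks if FISH is too faint or you later want time courses.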